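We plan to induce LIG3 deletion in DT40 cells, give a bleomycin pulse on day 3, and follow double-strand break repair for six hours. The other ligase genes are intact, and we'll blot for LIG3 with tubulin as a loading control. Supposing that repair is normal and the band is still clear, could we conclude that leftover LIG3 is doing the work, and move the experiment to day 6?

You would be inferring that a job gets done from a signal that stops short of measuring it, and such signals tend to promise too much. When chemists heat canadine to make berberine, its disappearance greatly overstates early product, probably because material lingers in intermediates. They have to measure berberine itself.

Your band could likewise credit LIG3 with work it isn't doing. Normal repair wouldn't support that reading, because LIG4 mends most double-strand breaks in cells and LIG1 supports the alternative route. Day 6 would also put you well into apoptosis, which starts around day 4.

In DT40, extract ligation can collapse by days 2 to 3 despite a surviving band. The cause is unknown, and labs have had mixed results, so verify it in your cultures. Each day, score apoptosis and incubate 0.5 to 2 µg of induced or control whole-cell extract with 50 ng of cohesive-ended linear plasmid for one hour at 25°C. Unlike cellular repair, this mainly reports LIG3. If activity is lost, even 5 µg should fail, and about 5 ng of purified LIG3 should restore joining. In that case, keep day 3 and add day 3.5, however clear the band looks.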